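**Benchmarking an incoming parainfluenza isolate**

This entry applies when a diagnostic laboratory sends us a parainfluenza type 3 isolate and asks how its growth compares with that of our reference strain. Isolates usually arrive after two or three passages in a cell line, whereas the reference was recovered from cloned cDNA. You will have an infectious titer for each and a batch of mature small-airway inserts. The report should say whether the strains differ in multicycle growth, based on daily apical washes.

An infectious titer leaves out defective interfering particles, and stocks with different histories can carry very different loads. These particles compete with complete virus and can provoke interferon. The customary MOI of 0.01 does not reliably dilute their effect away.

1. **Assign both viruses to MOIs of 0.001, 0.01 and 0.1.** Use at least three inserts per condition from one batch. If supplies are short, omit the middle dose. The share of initially infected cells that also receive an interfering particle is approximately 1 − exp(−r × MOI), where r is the number per infectious unit, so widely spaced doses expose their influence.
2. **Record 0.001 as the main comparison before starting.** It is the dose least affected by passengers in the stock.
3. **Multiply counted cells by MOI.** An insert holding 500,000 cells takes 500, 5,000 or 50,000 infectious units. A guessed count shifts every dose.
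4. **Verify infection in all lowest-dose inserts.** If any fail, increase that dose about threefold for both viruses, because a failed start can resemble poor growth.
5. **Model log titers with a strain-by-dose interaction and repeated measures.** Also plot each virus's doses together. A larger inoculum should peak sooner, and a depressed peak warns of interference.
6. **Report according to the pattern.** Flattened curves and a shortfall confined to the upper doses indicate a probable stock artifact. Separation before the plateau at all doses supports a strain difference. Separation only at the bottom dose may reflect a true difference in spread.
7. **Follow up a suspected artifact.** Assay defective genomes or compare genome-to-infectivity ratios, then rerun the top and bottom doses with an independent, plaque-purified stock. Recovery implicates the original preparation.

Support for these doses is limited and indirect, and comes from influenza. Let the series show whether 0.001 is low enough for your stock.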